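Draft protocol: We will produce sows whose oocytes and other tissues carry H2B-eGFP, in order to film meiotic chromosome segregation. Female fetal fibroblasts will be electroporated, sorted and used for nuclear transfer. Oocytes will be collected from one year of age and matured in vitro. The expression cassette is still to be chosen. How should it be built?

Comments: The donors must carry an extra supply of an active protein long before they yield any data. Too much of such a protein can injure slowly, even in organs irrelevant to the experiment. With this histone fusion, the customary CAG promoter can give normal piglets that develop severe neurodegeneration at three to five months, probably from overexpression. You could lose every donor before collection. Expression from ACTB gives healthy adults and sufficient signal at about half the brightness, so proceed as follows.

1. Target promoterless IRES-H2B-eGFP to the ACTB 3′ untranslated region, using Cas9 and arms of about 1 kb.
2. Sort after about four days, expecting roughly 2% positives.
3. Confirm both junctions, and clone from uniformly labelled heterozygous colonies, without seeking the brightest.
4. Monitor gait well beyond five months, and verify the oocyte signal before expanding.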